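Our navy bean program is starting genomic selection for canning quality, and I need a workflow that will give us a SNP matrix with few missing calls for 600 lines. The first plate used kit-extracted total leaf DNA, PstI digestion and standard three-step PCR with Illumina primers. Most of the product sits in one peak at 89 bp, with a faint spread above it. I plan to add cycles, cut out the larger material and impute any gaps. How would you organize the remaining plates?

Fix the preparation before scaling up. Your 89 bp product is easily mistaken for dimer, but it is probably amplified from mitochondrial DNA. Extra cycles favor it, and cutting it away leaves a weak library that may need more imputation.

1. Verify the source using total, nuclear, chloroplast, mitochondrial and lambda DNA, plus water. Expect the peak only with total and mitochondrial templates. Partial primer annealing is the presumed mechanism, though it is unproven.

2. Change the extraction. Mix frozen, powdered young leaf with 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to break open organelles. Collect nuclei at 200 g for 10 minutes and extract only the pellet.

3. Change the cycling, using primers long enough to bind at 72°C. Follow 2 minutes at 95°C with roughly 24 cycles alternating 20 seconds at 95°C and 20 seconds at 72°C. End with 5 minutes at 72°C.

4. Look for a diminished peak before gel-selecting 200 to 500 bp.

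Sequence one plate and check its call rates before processing the rest.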